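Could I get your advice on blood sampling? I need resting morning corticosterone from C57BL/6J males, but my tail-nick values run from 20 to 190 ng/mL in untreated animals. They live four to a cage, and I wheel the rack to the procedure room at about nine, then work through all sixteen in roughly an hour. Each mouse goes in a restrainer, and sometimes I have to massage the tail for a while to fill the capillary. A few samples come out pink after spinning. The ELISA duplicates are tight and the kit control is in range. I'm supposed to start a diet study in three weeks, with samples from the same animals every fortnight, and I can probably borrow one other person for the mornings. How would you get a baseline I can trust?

Your spread most likely comes from the sampling itself. Corticosterone rises within about three minutes of disturbance, so moving the rack, reopening cages and prolonged restraint all raise it. Plot your existing values against sampling order, overall and within cages. A rising trend would support this.

Sample in the housing room, or move the mice the day before, and bleed one to three hours after lights on, before anyone else enters. Take one mouse per cage per morning over four days, balancing diet groups across days. Keep them group housed, but note fight wounds and avoid cage changes for the preceding two or three days.

Skip the restrainer. Let the mouse stand on the lid, hold the tail loosely, nick a lateral vein and finish within two minutes of touching the cage, with your helper timing and handling tubes. Collect about 20 µL into an EDTA capillary, or less if your kit allows. Pink plasma is hemolysis, probably from massage, so aim for free flow and flag those samples. Keep blood on ice, spin at 2,000 g for ten minutes and freeze the plasma.

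Spend two weeks on brief daily handling, practicing on spare mice, then run a pilot. Most values should fall below about 50 ng/mL. If you can't bleed quickly enough, fecal corticosterone metabolites suit repeated sampling, though they reflect several hours of secretion.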